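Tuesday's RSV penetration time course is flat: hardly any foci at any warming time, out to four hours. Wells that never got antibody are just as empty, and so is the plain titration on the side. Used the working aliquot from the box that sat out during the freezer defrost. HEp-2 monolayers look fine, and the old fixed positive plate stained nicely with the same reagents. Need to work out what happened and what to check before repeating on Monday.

The aliquot most likely died during the defrost, as RSV tolerates thawing poorly. The empty titration rules out the antibody and timing steps, and the positive plate clears the staining. Tuesday's run tells me nothing about penetration.

I'll titrate an aliquot that stayed frozen alongside one from that box today, thawing quickly at 37°C and staining at 48 hours. If only the protected one gives foci, I'll retire the box's RSV. If both are blank, I'll check my dilutions and medium, then try another lot on fresh, low-passage HEp-2 cells.

Monday goes ahead only with a confirmed titre, using a freshly thawed sister aliquot at 100 to 200 foci per well. If the result won't be ready, I'll postpone. I should also warn anyone else using that box.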